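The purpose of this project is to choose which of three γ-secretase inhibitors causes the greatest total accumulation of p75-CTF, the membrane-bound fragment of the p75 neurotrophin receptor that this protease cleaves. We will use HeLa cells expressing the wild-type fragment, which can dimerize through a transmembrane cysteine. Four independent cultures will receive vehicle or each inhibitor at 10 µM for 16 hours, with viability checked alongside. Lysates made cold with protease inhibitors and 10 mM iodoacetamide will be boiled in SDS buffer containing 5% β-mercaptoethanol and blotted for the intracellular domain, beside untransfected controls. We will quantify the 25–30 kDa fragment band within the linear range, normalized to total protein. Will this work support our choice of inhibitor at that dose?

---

As cleavage stops and p75-CTF crowds the membrane over 16 hours, more of it may pair through its transmembrane cysteine. Would the best inhibitor then push its product out of the 25–30 kDa band and look weaker? On a non-reducing gel it could. Here, though, 5% β-mercaptoethanol is about 0.7 M, and boiling with that much reductant in SDS should break the disulfide and separate the chains. Fragment that was dimeric in the cell will run with the monomer, so the band represents both pools.

Does the iodoacetamide interfere with that? It caps free cysteines during lysis, preventing new disulfides, and it cannot crosslink chains. At 10 mM it is outnumbered roughly seventyfold by the reductant, so it cannot exhaust it either. Cold lysis with protease inhibitors also limits fragment loss after harvest.

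Next I wonder whether the cells change during treatment. Accumulated p75-CTF can promote death, and an inhibitor at 10 µM could have its own toxicity, removing the cells with the most fragment. The parallel viability check would expose substantial loss, while total protein normalization handles differences in loading. Synthesis and lysosomal or proteasomal disposal also continue, and the compounds may differ in stability. Those effects would complicate a claim about enzyme potency, but they are legitimately part of net accumulation at this dose and time.

Could all three reach a ceiling? If each fully blocks the protease, their bands may be indistinguishable. Because detection is within the linear range, that would reflect similar accumulation rather than a saturated signal, and four independent cultures will show how large a difference must be to stand above the noise. Untransfected controls establish the band's identity, and the released intracellular domain is smaller and runs below it.

This work should support your choice of inhibitor at 10 µM, and I say so with good confidence. The band measures the total you care about, so proceed as planned.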